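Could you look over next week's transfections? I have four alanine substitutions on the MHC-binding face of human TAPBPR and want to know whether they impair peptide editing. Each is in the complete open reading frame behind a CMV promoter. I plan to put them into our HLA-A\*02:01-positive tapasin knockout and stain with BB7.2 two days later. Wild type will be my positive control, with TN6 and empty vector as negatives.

Overexpressing intact TAPBPR is the customary design, but it can make defective editors look normal. TN6 loses binding to folded MHC-I yet still rescues in that form, probably by assisting nascent molecules inside the cell.

Swap the native transmembrane domain and tail for the HLA-G transmembrane domain, so your proteins reach the surface. Pilot wild type and TN6 both ways, calculating (mutant − vector)/(wild type − vector) from BB7.2 fluorescence. TN6 should drop to about zero only after the swap. If it does, test your alanine mutants as chimeras. Otherwise, don't read rescue as editing.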